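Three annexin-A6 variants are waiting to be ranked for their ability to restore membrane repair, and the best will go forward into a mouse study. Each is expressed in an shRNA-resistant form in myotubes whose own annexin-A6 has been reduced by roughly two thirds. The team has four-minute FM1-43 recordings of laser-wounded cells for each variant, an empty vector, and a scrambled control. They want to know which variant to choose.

A dye trace arises because FM1-43 enters through the wound and fluoresces in internal membranes. Prompt closure gives a low plateau, while an open wound gives a large continuing rise. Intermediate amounts of repair protein can produce something in between, leaving around half of knockdown traces unreadable. If only obvious failures count, a variant that merely slows a fatal leak can look like a full rescue.

The ranking therefore needs a later observation. Cells that fail to repair tend to die and detach, and absence can be scored only at a known position. So repeat the experiment on gridded glass, photograph and number the targets, wound them, and revisit each after an hour. For every construct, calculate loss = missing wounded cells / all wounded cells. Favor the variant that consistently brings loss closest to the scrambled level.

Early annexin depletion may prevent fusion, in which case deliver the shRNA about eight hours into differentiation. Laboratories have had mixed results with this endpoint, so confirm for each construct that unwounded neighbors remain and that attached cells are alive.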